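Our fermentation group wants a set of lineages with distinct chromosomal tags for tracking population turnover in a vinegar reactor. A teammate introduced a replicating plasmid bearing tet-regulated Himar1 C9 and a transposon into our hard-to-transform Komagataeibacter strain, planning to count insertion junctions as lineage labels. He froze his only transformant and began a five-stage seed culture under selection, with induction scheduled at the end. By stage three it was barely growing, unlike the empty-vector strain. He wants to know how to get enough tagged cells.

The usual remedy is to thaw the stock and restart, but that repeats the growth during which leaky C9 may be destroying donor plasmids and interrupting essential genes. Even modest losses multiply across generations.

He should replace C9 with the intermediate E137K enzyme and add a theophylline riboswitch to the tet control. Because the cause is inferred and hosts differ, he must confirm that the new strain keeps pace with empty vector through all five selective stages, weakening the enzyme further if necessary. He can then induce a larger culture to obtain enough tags.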